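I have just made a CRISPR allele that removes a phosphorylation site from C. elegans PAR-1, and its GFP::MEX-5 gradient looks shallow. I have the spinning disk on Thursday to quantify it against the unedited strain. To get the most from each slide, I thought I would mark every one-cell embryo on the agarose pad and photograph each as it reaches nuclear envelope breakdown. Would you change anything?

Yes, bring more worms and use fewer embryos per slide. The youngest ones in your queue would polarize while flattened by the coverslip. Your unedited strain will probably tolerate that, but the mutant could acquire variability that you would blame on the edit.

On Thursday, get the microscope ready first, then dissect, cover and survey each slide straight away in brightfield. Mark only zygotes that did their polarizing in the mother, meaning that the maternal pronucleus is already on its way to the paternal one, or the embryo is older but not past breakdown. Having two pronuclei is not sufficient. Close the list after that first survey, and never add embryos that mature later. Do this for both strains before switching on the laser.

At breakdown, capture the midplane and calculate (anterior − background)/(posterior − background), using fixed windows and background from untagged embryos.

The advice comes from experience with a single allele, so also plot your ratios against mounting stage. If the youngest mutants stand apart, tighten the cutoff for both strains and repeat.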